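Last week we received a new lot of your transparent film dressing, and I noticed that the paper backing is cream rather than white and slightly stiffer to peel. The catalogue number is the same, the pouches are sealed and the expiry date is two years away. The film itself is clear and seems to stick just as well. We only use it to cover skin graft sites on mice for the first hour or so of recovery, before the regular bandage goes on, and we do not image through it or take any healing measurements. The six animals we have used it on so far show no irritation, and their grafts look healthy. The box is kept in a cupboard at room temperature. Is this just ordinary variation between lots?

Yes, this sounds like ordinary lot variation in the backing paper, which can differ in shade and stiffness without affecting the film. With sealed, in-date pouches and clear film that sticks normally, you can carry on using and storing it as you are. If the stiffer backing is awkward on small pieces, lift a corner before you bring the film to the mouse.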